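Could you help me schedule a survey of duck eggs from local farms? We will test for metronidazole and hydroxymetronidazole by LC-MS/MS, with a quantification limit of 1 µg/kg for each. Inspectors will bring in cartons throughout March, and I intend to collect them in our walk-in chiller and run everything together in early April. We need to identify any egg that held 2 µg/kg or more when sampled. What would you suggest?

Change the intake routine first. Homogenise each egg on delivery, assay a portion where possible, and put single-use aliquots at −20 °C. Run them within a month.

In hens' eggs, freezing protects both analytes for that long, but a month of chilling leaves only around two fifths of the metronidazole and a quarter of the metabolite. At those rates, your 2 µg/kg egg would contain 2 × 0.40 = 0.8 and 2 × 0.25 = 0.5 µg/kg. You could miss it while every freshly spiked control passed.

Duck eggs may behave differently, even frozen, so check before the survey. Assay a positive homogenate, ideally from dosed ducks, store it as you will the samples, and reassay replicates against new standards. The later result divided by the first is your retained fraction.

For cartons that must remain chilled, validate a concentrating solid-phase extraction, with matrix-matched calibration from well under 0.5 µg/kg to above the highest expected starting level. Report uncorrected results with their storage history, and do not clear a farm on negatives from long-chilled eggs.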